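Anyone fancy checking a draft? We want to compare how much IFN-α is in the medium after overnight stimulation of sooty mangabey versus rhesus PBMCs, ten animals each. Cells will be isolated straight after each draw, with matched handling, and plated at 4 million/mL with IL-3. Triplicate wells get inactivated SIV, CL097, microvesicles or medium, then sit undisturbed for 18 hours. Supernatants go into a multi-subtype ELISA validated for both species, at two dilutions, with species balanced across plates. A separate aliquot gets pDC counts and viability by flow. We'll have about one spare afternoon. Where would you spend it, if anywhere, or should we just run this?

A plasmacytoid dendritic cell leaving the vein is at its most vulnerable while it waits in the tube, since delays can blunt its interferon response. Here it goes straight into isolation, with the same handling for both species, so I see no built-in disadvantage for either. It then lands among other PBMCs at four million per millilitre, a reasonable density, with IL-3 to support its survival overnight.

Over the next few hours it takes up inactivated SIV or encounters CL097 and starts secreting. Cellular material in the virus preparation could provoke a response of its own, but the microvesicle wells address that, while medium alone shows any activation from handling. CL097 tells me whether the cells can respond through a stimulus that does not depend on virion uptake. One species might simply contribute more pDCs or more dying cells, and the flow aliquot will show those starting differences.

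Once released, an interferon molecule spends the rest of the night in the well, where it may bind a receptor, be internalised or stimulate further secretion. Those processes could differ between species, which would matter if the claim concerned production rate per cell. But the stated quantity is how much remains in the medium after overnight stimulation, and uptake and feedback are legitimate contributors to that. Blocking the receptor would alter the response being measured, and a time course would answer an additional question.

At eighteen hours the molecule moves to the ELISA. Its subtype or species could affect recognition, but a multi-subtype assay validated for both animals is the appropriate protection. Two dilutions give strong responses room to fall within range and can expose matrix interference, while balanced plates keep plate variation from posing as a species effect. The triplicates steady each animal's value, leaving ten independent animals per group. That may miss a subtle difference, but a spare afternoon would not change it.

I cannot find a step where extra work is likely to alter the design or its interpretation. Run it as drafted and keep the afternoon.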